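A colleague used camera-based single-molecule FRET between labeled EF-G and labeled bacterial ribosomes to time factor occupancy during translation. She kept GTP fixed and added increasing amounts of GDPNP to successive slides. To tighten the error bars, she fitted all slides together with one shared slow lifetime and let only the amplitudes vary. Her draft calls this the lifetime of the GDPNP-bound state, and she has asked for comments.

Refit every slide with its own slow lifetime and slow fraction, then repeat at three or more GDPNP:GTP ratios with total nucleotide fixed, adding a GTP-only slide. The shared fit assumes that analog changes only how often stalls happen. However, EF-G seems to escape by exchanging GDPNP for GTP in place, so competing analog can stretch stalls severalfold.

Correct for bleaching, which can conceal this trend. A constant lifetime would justify the draft's interpretation. A lifetime that grows with the ratio supports exchange, though indirectly, and should be tabulated for each mixture.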